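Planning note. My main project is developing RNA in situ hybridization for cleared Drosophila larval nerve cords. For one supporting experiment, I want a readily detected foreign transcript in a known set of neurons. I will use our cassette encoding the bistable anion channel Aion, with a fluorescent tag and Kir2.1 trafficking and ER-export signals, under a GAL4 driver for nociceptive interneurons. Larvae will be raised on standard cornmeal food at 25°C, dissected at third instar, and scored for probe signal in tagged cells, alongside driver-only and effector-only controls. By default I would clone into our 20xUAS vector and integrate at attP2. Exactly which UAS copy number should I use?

The experiment needs abundant transcript in identifiable, intact neurons. A 20xUAS vector at attP2 is a routine way to obtain strong GAL4-dependent expression in larval neurons, including expression of tagged channelrhodopsins, so the question is whether this cargo or readout gives a reason to use less.

Unintended silencing is the first candidate, since a bistable channel can stay open long after modest light exposure. However, channelrhodopsins in larvae generally need supplemental all-trans-retinal to work effectively, and standard cornmeal food supplies little. Even some silencing of nociceptive interneurons would be unlikely to remove the cells or their transcripts, and no behaviour is being scored. The Kir2.1 sequences are short trafficking motifs that form no pore, so they add no potassium conductance.

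A heavily expressed membrane protein can also accumulate in the endoplasmic reticulum. Here the export signals reduce that tendency, expression is confined to a small neuronal population, and dissection comes within days. Some intracellular tag would still identify the cell bodies, where most of the probe signal should lie.

Finally, sensitive in situ detection might reveal GAL4-independent transcription. Basal expression at attP2 is low, and the effector-only control measures it, while the driver-only control reveals nonspecific probe binding. Abundant transcripts could merge into unresolved spots, but that would matter for molecule counting, and this experiment only scores signal in tagged cells. Fewer UAS copies would mainly sacrifice signal that is useful in cleared tissue.

None of these poses an appreciable risk to the result, so the construct should use 20xUAS at attP2, as planned.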